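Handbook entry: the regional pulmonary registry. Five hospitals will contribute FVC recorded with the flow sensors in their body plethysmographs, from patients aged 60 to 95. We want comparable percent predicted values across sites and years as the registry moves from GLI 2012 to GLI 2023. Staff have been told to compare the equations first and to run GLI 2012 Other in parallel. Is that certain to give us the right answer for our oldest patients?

It reliably shows how much a result depends on the reference. It does not establish which reference is more accurate, and the effects of switching on patient classification and outcomes are untested.

The shift comes from the equations, so it applies whichever instrument records FVC. At average height, GLI 2023 predicts more than every GLI 2012 group after about 78 in women and 91 in men, and earlier in taller people. Beyond those ages, switching lowers percent predicted even for European ancestry.

1. **Collect measured FVC, age, sex, height and the reference used for each test.** A percentage alone does not reveal its denominator.
2. **Calculate both references for every record.** The size and direction of the difference vary between patients, so a single correction for each hospital will fail.
3. **Verify the code with a 163 cm woman.** Her GLI 2023 prediction should overtake the 2012 European prediction near 78. A different result calls for correcting the code before continuing.
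4. **Compare predicted volumes and annual change as a percent of predicted FVC.** Over ages 65 to 95, relative decline is about a quarter to a third slower under GLI 2023, which affects trends as well as single readings.
5. **Convert historical results.** Use new percent predicted = old percent predicted × old prediction / new prediction. This prevents the changeover from appearing as a change in the patients.
6. **Repeat the analysis with GLI 2012 Other.** As the average of the four group predictions, it stays within their range, retains the 2012 age trajectory and needs no ancestry assignment.
7. **Report the two together.** Using Other alone departs from the ATS/ERS recommendation.

Issue every registry summary with one GLI 2023 series and one GLI 2012 Other series, each recalculated back to the first year of collection.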